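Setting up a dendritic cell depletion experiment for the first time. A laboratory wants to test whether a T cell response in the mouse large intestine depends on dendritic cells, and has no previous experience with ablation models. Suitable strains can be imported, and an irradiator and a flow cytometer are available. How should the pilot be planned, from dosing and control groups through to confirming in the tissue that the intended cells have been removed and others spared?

I would use Zbtb46-DTR bone marrow chimeras, which target conventional DCs while largely sparing macrophages. Chimeras are necessary because diphtheria toxin kills intact mice through receptor expression outside the blood system. CD11c-DTR also removes gut macrophages, while XCR1-DTR suits a question about cDC1s alone and needs no irradiation.

With animal approval in place, give CD45.1 C57BL/6 recipients two doses of about 5.5 Gy, three hours apart, then 5 million marrow cells intravenously. Wait at least eight weeks and check chimerism.

Start with 20 ng/g toxin intraperitoneally, then 4 ng/g every two to three days. Freeze single-use aliquots, test each lot and weigh mice daily. Compare DTR chimeras given toxin, DTR chimeras given PBS and wild-type chimeras given toxin, cohoused, with three or four per group per time point. Harvest at 24 hours and at the end of your intended response window.

Analyse colon and its draining mesenteric nodes with counting beads. Within live CD45+ singlets, identify DCs as lineage-negative CD64− CD11c+ MHCII+ CD26+ cells, split by XCR1 and SIRPα. Plot CD14 against CD26 too, because resting colon contains CD64− CD14+ CD26− macrophages that largely survive the toxin and can mimic failed depletion. Keep CD14 out of the dump channel, since some colonic CD26+ DCs express it. Aim for roughly 90% loss of DCs in absolute numbers, with both CD64+ and CD64− macrophages, B cells and T cells preserved. Count neutrophils and monocytes too, as they often rise.

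If DCs persist, check their CD45 allele: host cells indicate incomplete replacement, whereas donor cells suggest inadequate dosing. Once depletion holds, start toxin a day before your T cell challenge, and recheck the gates if it inflames the colon.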